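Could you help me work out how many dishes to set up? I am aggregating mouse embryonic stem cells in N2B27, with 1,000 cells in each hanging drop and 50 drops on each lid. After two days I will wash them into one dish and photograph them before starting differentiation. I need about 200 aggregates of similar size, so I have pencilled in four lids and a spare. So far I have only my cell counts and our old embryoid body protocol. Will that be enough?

You will probably have more aggregates than you expect, but they will be smaller and poorly matched. Your arithmetic assumes one per drop, which holds in serum with LIF. In N2B27, a drop of 1,000 cells typically forms several of unequal size within two days.

Since similar size matters to you, the most useful change is the vessel. Cells in N2B27 do coalesce in round-bottomed wells.

1. Count the suspension and seed non-adherent, round-bottomed 96-well plates. Three plates will leave you spares.
2. If you want polarisation and elongation, begin near 300 cells per well and test roughly 200–800. Smaller aggregates may grow poorly, and those above about 600–800 cells tend to become disorganised or produce several outgrowths.
3. At 48 hours, confirm that each well contains one aggregate. Keep them apart so that they cannot fuse.
4. Control signal timing too, since 48–72 hours works best for reproducible morphology.

If you have to keep the drops, plan for a mixture.

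1. Shortly before pooling, photograph about ten intact drops and find the mean count per drop, k. The evidence for multiple aggregates is limited and qualitative, so you need your own value.
2. Predict yield as drops × k × fraction recovered.
3. Take 1,000/k as the upper limit on average starting cells per aggregate. For equal spheres, diameter scales as k^(-1/3), although yours will vary.
4. Use those photographs to choose magnification, field count and debris cutoff. Keep the small aggregates, because excluding them exaggerates size and uniformity.
5. Report counts per drop and the whole size distribution.
6. Compare the pooled count with your prediction. If it falls far short, look for loss, fusion or too high a cutoff, even if you have exactly as many aggregates as drops.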